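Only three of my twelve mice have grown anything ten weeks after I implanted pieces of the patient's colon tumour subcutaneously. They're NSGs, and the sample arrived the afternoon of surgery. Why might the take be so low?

Colorectal implants usually take around 60 to 70% of the time, but ten weeks is early for a first passage. The likeliest explanations are:

1. The tumour is simply slow, so keep the negative mice for five to six months.
2. The pieces held little viable tumour, especially after chemotherapy or radiation. Check H&E on leftover tissue, and next time implant 2 to 3 mm pieces from the viable edge in Matrigel.
3. The tissue sat warm before transport. Ask for immediate transfer into cold medium.
4. Gut bacteria contaminated it, particularly if you saw abscesses. Wash thoroughly with antibiotics.

Passage and cryopreserve your three at about 1 cm, which should improve the take. Confirm they are carcinoma with cytokeratin and human CD45 staining, since EBV-driven lymphomas can mimic engraftment in NSGs.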